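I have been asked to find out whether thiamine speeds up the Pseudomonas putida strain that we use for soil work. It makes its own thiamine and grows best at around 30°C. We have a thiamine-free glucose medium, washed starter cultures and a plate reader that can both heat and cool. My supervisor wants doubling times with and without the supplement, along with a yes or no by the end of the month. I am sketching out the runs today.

Ordinarily I would compare the two cultures at the optimum, but a vitamin's benefit can disappear there if the cells' own synthesis keeps up. Biotin can help Staphylococcus aureus at 30°C while doing nothing detectable at 37°C. Even that evidence is mixed, so I must test my organism directly.

Since 30°C is already my strain's optimum, I will run both treatments at 22°C, 30°C and 35°C. I will fit ln(blank-corrected OD) against time over exponential growth and compare doubling times, ln2/slope, at each setting. My answer will specify the temperature and medium.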